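A preparative step can remove more than you meant it to, and sturdy controls are the last to show it. Microbiologists identify surface proteins by seeing which ones a protease digests on intact bacteria. If the envelope leaks, internal proteins vanish too and are mistaken for exposed ones. The usual anchored control can survive, possibly because it is harder to reach. Its survival says little about more vulnerable material.

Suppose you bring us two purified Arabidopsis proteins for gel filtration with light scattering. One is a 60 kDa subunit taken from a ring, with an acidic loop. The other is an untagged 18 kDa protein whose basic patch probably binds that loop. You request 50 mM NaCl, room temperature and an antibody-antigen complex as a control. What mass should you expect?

Your sample depends on a delicate contact, while your control depends on a strong one. Separation keeps drawing released partners apart, so weak associations fail first. The antibody complex, like the anchored protein, could pass unharmed while salt screens your pair's attraction and the column dilutes it. We suspect you would see about 60 kDa and wrongly infer no binding. Here nothing is digested, so the thing to adjust is the buffer.

A charge-driven complex that works in physiological medium may survive at 5 mM NaCl yet largely dissociate at 10 mM. Those limits rest on one pair, so test yours. Provided both proteins stay soluble, dialyse and run them in 20 mM HEPES, 5 mM NaCl, pH 7.2. Accept that free basic protein may stick to our resin, and judge co-elution on a gel against each protein alone. Since low salt encourages nonspecific binding, also book native mass spectrometry in about 5 mM ammonium acetate.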